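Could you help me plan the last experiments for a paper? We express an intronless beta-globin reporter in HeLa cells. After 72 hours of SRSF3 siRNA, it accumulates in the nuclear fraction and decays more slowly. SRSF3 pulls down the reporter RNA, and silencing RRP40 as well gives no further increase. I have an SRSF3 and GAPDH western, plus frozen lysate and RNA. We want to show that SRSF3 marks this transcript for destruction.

Thaw the lysates first. In HeLa, SRSF3 knockdown also depletes RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. That could account for much or all of your stabilization. Your pulldown does not exclude it, and both mechanisms predict your double knockdown result.

1. Blot every condition for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and GAPDH. Keep this panel if you silence NEXT subunits, since losing MTR4 reduces the other two, and losing those reduces SRSF3.

2. Run control lysate at 100%, 50%, 25% and 12.5% alongside. A poor antibody can make a partly depleted protein vanish. The extent and cause of NEXT loss are unsettled, so you need your own estimate.

3. Examine mRNA levels and splicing for any subunit that drops. Normal MTR4 mRNA does not guarantee normal protein.

4. Repeat with independent SRSF3 siRNAs, and compare SRSF1 and SRSF7 knockdowns, which should spare NEXT. Matching siRNAs or an SRSF3 rescue argue against off-target effects but cannot establish directness.

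5. Measure a promoter upstream transcript beside globin in nuclear RNA, with your RRP40 knockdown as the positive control. If both rise without SRSF3, suspect a general decay defect.

6. Re-express the missing subunits and reblot all three. Do not expect MTR4 alone to bring back its partners. If the reporter stays high with only MTR4 restored, you have excluded just MTR4 loss as the sole cause.

7. Mutate the reporter's SRSF3 sites and compare its decay with the original in cells given no siRNA. This is a reasonable way to keep NEXT intact. Sample nucleus and cytoplasm, because SRSF3 also assists export.

For now, write that SRSF3 promotes reporter turnover directly or indirectly, and name NEXT loss in the discussion. Recruitment remains plausible, since tagged SRSF3 associates with RBM7 and the exosome even after RNase treatment. Both routes may contribute.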